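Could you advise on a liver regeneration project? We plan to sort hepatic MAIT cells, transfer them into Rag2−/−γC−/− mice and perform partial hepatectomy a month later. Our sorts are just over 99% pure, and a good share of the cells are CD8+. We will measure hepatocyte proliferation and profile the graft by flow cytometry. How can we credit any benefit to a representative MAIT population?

Even that sort leaves conventional T cells that can multiply substantially in empty hosts. I would pilot a short course of depleting antibodies against CD4 and CD8.

You might expect this to sacrifice your CD8+ MAIT cells. However, carrying the target does not necessarily mean lasting loss from a graft that goes on to expand. With lung MAIT cells, early treatment clears conventional T cells while leaving the eventual MAIT frequency and subset balance largely intact. The reason is unknown, and liver cells need their own validation.

1. Record the CD4+, CD8+ and double-negative fractions, then transfer 10^5 cells intravenously.
2. Give 0.1 mg of each antibody intraperitoneally on days 2 and 6 only. Leave some recipients untreated.
3. At your intended surgery date, count hepatic MAIT cells and tetramer-negative T cells. Percentages alone mislead, because removing contaminants raises the MAIT share.
4. Compare subsets between groups and with the input.

Adopt the regimen if contaminants disappear and the subsets hold. In the surgical experiment, include mice given antibodies without cells.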